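An electrode 400 µm into adult rat cortex sits where slow waves flip sign. In a two-week-old it records positive waves, because immature currents push the flip much deeper. Trusting the adult map puts the layers in the wrong place.

Empty agar plates can mislead too. Bacteria recover from an oxidant in broth, probably by consuming it together, but the same dose stops every scattered cell, so tolerant mutants go unseen. In both cases, an imported standard distorts the interpretation.

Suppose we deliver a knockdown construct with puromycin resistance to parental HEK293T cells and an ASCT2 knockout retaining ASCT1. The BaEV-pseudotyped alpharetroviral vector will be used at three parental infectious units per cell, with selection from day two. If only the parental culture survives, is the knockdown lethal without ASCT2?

The comparison trusts a calibration beyond the cells that supplied it, and so presumes equal treatment. The parental titre is our adult map, and the dying culture our empty plate. Cells that never received resistance would be counted as killed by the knockdown.

Human ASCT1 supports BaEV fusion, but alone allows only about 0.05–0.3% transduction at this dose, versus over 75% with ASCT2. Puromycin would kill nearly everything regardless.

1. Draw no conclusion about lethality, and do not simply double the dose.
2. Repackage with VSV-G, which needs neither transporter.
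3. Measure delivery in both lines with a non-targeting marker vector before comparing survival.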